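A peptide database search is meant to assign each mass spectrum its true sequence. Admitting many uncertain candidates can yield fewer correct answers, because impostors of equal mass win spectra away from the real peptides.

Likewise, pooling peptides in an antibody test at a fixed total amount can erase weak positives, probably because each kind becomes too sparse for antibodies to grip with both arms. In either method, an apparent absence can reflect rivalry for limited places.

**Worked case**

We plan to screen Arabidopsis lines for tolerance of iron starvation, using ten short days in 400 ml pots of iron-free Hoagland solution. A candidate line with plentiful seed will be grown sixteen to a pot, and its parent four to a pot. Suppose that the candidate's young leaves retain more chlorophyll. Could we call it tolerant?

The pot, like the spectrum or the well, offers a fixed amount, and more contenders means less for each. Here the contested goods are probably manganese and zinc, which enter through induced iron-uptake transporters and appear to intensify yellowing. Because they do harm, losing the contest looks like health. Each candidate has a quarter of its parent's supply, and could seem tolerant for that reason alone.

No such conclusion is justified, since crowding itself keeps iron-starved plants greener. Grow both lines at one plant per 400 ml, with full-strength manganese and zinc, replicate pots and iron-fed controls at that density. Credit the line with tolerance only if its chlorophyll advantage persists.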